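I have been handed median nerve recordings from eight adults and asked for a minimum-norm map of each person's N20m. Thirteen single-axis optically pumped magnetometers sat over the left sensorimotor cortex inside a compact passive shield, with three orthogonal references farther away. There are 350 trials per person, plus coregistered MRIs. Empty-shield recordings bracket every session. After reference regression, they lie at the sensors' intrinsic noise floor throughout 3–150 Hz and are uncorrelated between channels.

My first question is whether this needs any cleaning beyond the references. With a small cluster in a passive shield, regression often leaves strong interference that is nearly uniform across the array. In that case I would try first-order homogeneous field correction, which projects out uniform fields. It can be worth losing half the sensor amplitude if a greater share of the noise goes too.

But these empty-shield recordings are already at the sensor floor after regression, both before and after each session. A leftover background field would have produced excess power and correlations between channels, and there is neither. The projection would have essentially no environmental interference to remove, while costing me three of thirteen dimensions and part of the brain's field. Ordinary reference regression is enough, so I will proceed as usual.

1. I will notch out mains frequencies, filter at 3–150 Hz and discard bad channels.
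2. I will fit each scalp channel to the three references by least squares and subtract the fitted part.
3. I will cut epochs around the pulses, reject those with artefacts and average the rest. The interval from −200 to −100 ms will supply the noise covariance.
4. I will calculate the lead field from each MRI and the sensor geometry, then compute the minimum-norm estimate. Since I have applied no spatial projection, the lead field stays as it is, and the whitening rank equals the number of good scalp channels.
5. I will report signal-to-noise ratio at the sensors and sources as |peak mean − baseline mean| / baseline standard deviation, using a 3 ms window around the N20m.
6. I will check that each maximum lies near the central sulcus. I will also map the norm of each location's lead field, because thirteen sensors see only a patch of cortex, and I should distrust peaks at its poorly sensed margins.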